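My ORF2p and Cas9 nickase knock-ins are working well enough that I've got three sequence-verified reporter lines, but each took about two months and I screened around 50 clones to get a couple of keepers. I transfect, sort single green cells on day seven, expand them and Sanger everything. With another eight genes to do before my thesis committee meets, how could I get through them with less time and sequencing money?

The biggest saving is to screen by PCR before expanding anything, and sequence only the finalists. Run the genes in two overlapping batches of four, so you aren't waiting two months for each.

Before ordering templates, check your rejected clones' traces at the junction from the RNA's 3′ end. Extra template sequence or A/T runs suggest ORF2p primed on the poly(A) tail, which can leave cells green. If your primer binding sites are short, try about 30 nt. This can improve accuracy, though it may vary by locus, and 50 nt can cost efficiency.

Test two or three guide pairs per gene and sequence both junctions in the sorted green pools around day seven, since gels miss small indels. Clone only from designs giving mostly clean reads at both ends. If your old failures were mostly green cells without an insertion, delay sorting to days ten to fourteen. If they were truncated or off-target, a promoterless, in-frame reporter helps for expressed genes by making fluorescence depend on in-frame insertion.

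Sort two 96-well plates per gene, using conditioned medium if survival is poor. Once colonies are established, split into a maintenance plate and a lysis plate. Screen first for the junction whose band was missing most often before, usually the template's 5′ end, then test positives for the other junction and insert size.

Expand just three to five clones per gene. Nanopore sequencing of a spanning amplicon can replace several Sanger reads, though you should gel-purify the insert band if the unedited allele dominates. Check copy number in the keepers and freeze backups.

For the committee, junction-verified pools may be enough for localization or pilot data within about three weeks. Reserve cloning for genes that need uniform expression or a defined genotype.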